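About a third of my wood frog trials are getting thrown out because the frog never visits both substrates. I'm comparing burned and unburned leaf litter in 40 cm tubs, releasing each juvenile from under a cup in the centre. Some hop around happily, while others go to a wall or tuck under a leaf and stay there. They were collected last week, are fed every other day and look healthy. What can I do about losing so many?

I'd lengthen the trials, then drop the rule that frogs must visit both sides. Freezing and hiding are normal for juvenile wood frogs, and excluding those animals biases your sample towards bold ones. Preference can take hours to show, so a short trial may read near 50:50 even if they avoid one litter.

- Allow five minutes under the cup, lift it from out of sight, and discard the first 30 minutes.
- Record for about 24 hours, using infrared after dark. Scoring position every 15 minutes is usually enough.
- Keep both litters shallow and equally damp, since moisture can override substrate preference.
- Cover the tub walls, and run the litter right to the edges so wall sitters still count.

Pilot this with about eight frogs, including some previous sitters, and extend it if cumulative occupancy is still drifting. If many still stay put, test each twice, starting once on each litter, and compare time to leave. For your existing trials, report results with and without the excluded frogs, treating a null result from short trials as inconclusive.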